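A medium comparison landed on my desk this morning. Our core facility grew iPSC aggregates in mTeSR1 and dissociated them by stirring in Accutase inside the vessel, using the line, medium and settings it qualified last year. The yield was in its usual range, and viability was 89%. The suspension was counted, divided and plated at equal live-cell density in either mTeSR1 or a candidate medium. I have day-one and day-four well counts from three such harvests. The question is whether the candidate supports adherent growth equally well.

A new medium and a stirred harvest appear together here, so I should get their order straight. The trouble comes when aggregates grow in a changed medium and are then stirred in enzyme. They may be more sensitive to shear, and a large share can vanish while the survivors give a reassuring viability. In that situation I would measure recovery against a sample dissociated gently before harvest.

Here the cells first met the candidate after they had been harvested and counted. The vessel ran its established process, and both arms came from the same suspension. The candidate cannot have affected survival during stirring, so I can analyse this as an ordinary plate experiment.

1. I will match every well to its harvest, medium and counting day, and convert concentrations into viable cells per well.
2. I will average technical wells within each harvest and medium. That leaves three independent pairs.
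3. I will divide the day-one count by the number seeded to estimate plating efficiency, remembering that it includes any early division.
4. I will divide the day-four count by the day-one count to get expansion after attachment. Doubling time is 72 hours × ln(2) / ln(expansion).
5. For each harvest, I will take the logarithm of the ratio of candidate expansion to mTeSR1 expansion. I will calculate the mean and its confidence interval, then convert back to a ratio. Plating efficiency gets the same treatment.
6. I will plot all three pairs and report both ratios. With so few replicates the intervals may be wide, and I won't call the media equivalent merely because an interval includes one.

The conclusion will cover four days of adherent growth in this line. The counts in hand are the right data for that, so I can start now.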